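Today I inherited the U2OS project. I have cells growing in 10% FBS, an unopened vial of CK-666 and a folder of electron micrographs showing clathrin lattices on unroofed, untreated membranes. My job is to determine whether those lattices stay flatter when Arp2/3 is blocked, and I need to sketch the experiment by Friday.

Most people would add the drug straight to growth medium. However, 2–10% serum lets lots of branched actin persist, so I would underestimate Arp2/3's contribution. I'll use 0.1% serum for about 18 hours, followed by 4 hours of 200 µM CK-666 at that same serum level. Starving cells increases flat lattices somewhat, so my reference must be vehicle-treated cells starved identically. These timings aren't proven minimums or guarantees. I'll therefore count lattices touching branched networks in both groups' micrographs, and trust a negative result only if treatment has made those networks rare.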